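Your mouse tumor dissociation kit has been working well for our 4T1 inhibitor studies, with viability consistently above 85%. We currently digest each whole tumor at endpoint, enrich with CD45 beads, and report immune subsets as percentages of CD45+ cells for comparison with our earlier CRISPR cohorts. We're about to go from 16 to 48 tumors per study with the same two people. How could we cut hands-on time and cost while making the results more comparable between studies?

I'd drop the CD45 enrichment and stain the digest directly. 4T1 tumors are usually rich in leukocytes, so the beads add cost and time and can skew subsets. First split six to eight digests and run both ways to check comparability with your CRISPR cohorts.

- Keep the digestion unchanged. For large tumors, mincing everything and digesting a weighed, mixed portion saves enzyme, but validate that too.
- Stain in 96-well plates with one master mix, including Fc block and viability dye, then fix for next-day acquisition if your panel tolerates it.
- Process batches of 12 to 16, with treatment groups balanced across batches and operators.
- Keep reporting percentages of CD45+ cells, and add counting beads for cells per mg. Inhibitors also reach leukocytes and may lower totals where a knockout raises them, which percentages can hide. This varies by compound and model, so check a few tumors around treatment day five.
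- Use consistent gates, cytometer calibration and a frozen reference sample in every run.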